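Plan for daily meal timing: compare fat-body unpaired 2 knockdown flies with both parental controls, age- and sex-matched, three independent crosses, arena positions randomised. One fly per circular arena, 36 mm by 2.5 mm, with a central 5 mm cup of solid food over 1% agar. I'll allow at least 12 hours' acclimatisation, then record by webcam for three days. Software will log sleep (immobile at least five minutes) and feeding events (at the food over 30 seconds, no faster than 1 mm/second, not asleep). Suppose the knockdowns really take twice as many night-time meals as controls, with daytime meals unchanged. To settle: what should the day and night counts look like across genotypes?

My main question is whether position and speed would count lingering as eating. The cup covers (5/36)², or about 2%, of the floor, and flies tend to follow walls, so there is little besides food to hold them centrally. A fly walking at roughly 10 mm/second crosses it in half a second, sixty times too quickly to score, and rests of five minutes are excluded as sleep.

Shorter pauses on the food will still count. If a quarter of control events were false and that number stayed constant, a doubling would read as 1.75-fold; even half would leave 1.5-fold. Lingering would have to overwhelm feeding to hide the effect. Extra night-time waking could add some pauses in knockdowns, but that would push in the same direction.

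Could the food fail over three and a half days? The cup holds roughly tens of microlitres, against consumption of around one or two a day, and the agar beneath slows drying, so I expect it to last.

I would therefore expect knockdowns to show clearly more night-time events than both parental controls, approaching twice as many, with similar daytime counts across all three genotypes. The counts are approximate meal tallies, but they should reveal the night-specific increase.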